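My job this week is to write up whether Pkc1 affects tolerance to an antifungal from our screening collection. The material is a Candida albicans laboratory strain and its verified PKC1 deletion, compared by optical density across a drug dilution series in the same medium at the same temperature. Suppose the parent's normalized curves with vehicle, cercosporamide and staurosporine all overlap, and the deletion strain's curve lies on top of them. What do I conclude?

I would hesitate if cercosporamide were my only evidence. In a clinical C. albicans isolate in YPD, it boosts fluconazole and fenpropimorph but gives no boost to terbinafine, even though staurosporine does and PKC1 deletion sensitizes laboratory strains to that drug. For a terbinafine question, I would therefore reach for staurosporine and then seek genetic confirmation.

Here I already have the genetics, in the very strain that receives the inhibitors. The deletion wells contain no kinase inhibitor, so their response cannot depend on whether an inhibitor is compatible with this antifungal. If tolerance required Pkc1, removing the gene should shift the curve toward lower concentrations. An unshifted curve agrees with both chemical tests and leaves no conflict to resolve.

I'll plot each series relative to its own antifungal-free control and state the strain, medium, temperature and concentration range. No additional pairing test is needed. Given those curves, I will report that Pkc1 is not required for tolerance to this compound under these conditions.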